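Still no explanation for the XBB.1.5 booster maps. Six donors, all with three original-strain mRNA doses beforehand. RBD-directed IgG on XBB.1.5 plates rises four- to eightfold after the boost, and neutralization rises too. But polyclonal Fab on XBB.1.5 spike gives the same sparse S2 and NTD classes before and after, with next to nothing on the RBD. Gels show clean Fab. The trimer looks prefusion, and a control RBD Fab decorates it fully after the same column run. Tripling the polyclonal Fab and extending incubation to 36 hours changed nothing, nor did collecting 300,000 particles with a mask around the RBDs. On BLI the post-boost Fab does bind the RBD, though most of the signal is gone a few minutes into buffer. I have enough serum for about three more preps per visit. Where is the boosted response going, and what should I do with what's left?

Most likely the boosted Fabs bind and then fall off during SEC. After three original-strain doses, the booster mainly recalls cross-reactive antibodies, many with reduced affinity for XBB.1.5. As IgG they can hold on bivalently and neutralize, but your Fab dissociates in minutes and the column takes much longer. More Fab, time or particles cannot fix that, and your control only shows that a tight binder survives.

Before using more serum, compare leftover Fab by BLI on original-strain RBD, XBB.1.5 RBD and your trimer. Slower dissociation from the original RBD supports recall. Also deplete a few microliters of serum with original RBD beads and repeat the XBB.1.5 ELISA to estimate the cross-reactive share.

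If binding is tighter, spend the first prep on original-strain stabilized spike, using both visits from your best two donors. That should reveal the recalled epitopes, although it will miss XBB-specific antibodies and include some that don't cross-react.

Use the second on XBB.1.5 spike, crosslinked before SEC while Fab is still concentrated. Start around 0.05 to 0.1% glutaraldehyde for five to ten minutes at room temperature in PBS or HEPES, then quench with Tris. Tune this on a fast-dissociating monoclonal Fab, with nonimmune Fab as a negative control. Also dilute a little unfixed mixture and stain within seconds, accepting the heavy background.

Two less likely causes remain. If Fab binds isolated RBD but barely binds trimer, the epitopes may be hidden in closed spike, so use a more open construct. If post-boost Fab shrinks the trimer peak, it may be breaking spikes apart, so inspect later fractions and shorten incubation to an hour. Heavy RBD motion can also blur bound Fab, so look at raw particles and 2D classes.

Keep the third prep for repeating whichever works, and save the free Fab peak for reuse. If neither works, serum competition against monoclonals of known RBD classes will assign sites using very little material.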